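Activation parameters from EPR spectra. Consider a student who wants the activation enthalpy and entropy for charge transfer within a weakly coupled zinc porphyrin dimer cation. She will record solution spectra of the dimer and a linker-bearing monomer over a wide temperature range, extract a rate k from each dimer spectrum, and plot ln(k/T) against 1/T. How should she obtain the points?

An Eyring plot inherits any temperature-dependent error in its rates, so the line-shape model comes first. Halved nitrogen couplings with monomer widths reproduce the room-temperature spectrum, yet nitrogen-only exchange fits can be poor. One hunch is that they miss the protons being averaged by hopping, though you could as well bet on plain missing static broadening.

The student should record frozen-solution proton ENDOR of both compounds and simulate it using distributed point dipoles. DFT places excess spin on the linker, so she keeps the pattern within each fragment and fits the porphyrin's share. She then exchanges the five largest isotropic proton couplings along with four nitrogens per site. This improves the fit, without in itself vouching for the rates.

A reasonable first try for the residual width is to fit each monomer spectrum with those couplings at 10⁻¹⁰ MHz, then hold the width while fitting k.

Cold points pull strongly on the slope, and near 200 K anisotropic broadening spoils the fits. She should plot only X-band rates from about 225 to 298 K, omitting any temperature where a similarly sized delocalized dimer broadens.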